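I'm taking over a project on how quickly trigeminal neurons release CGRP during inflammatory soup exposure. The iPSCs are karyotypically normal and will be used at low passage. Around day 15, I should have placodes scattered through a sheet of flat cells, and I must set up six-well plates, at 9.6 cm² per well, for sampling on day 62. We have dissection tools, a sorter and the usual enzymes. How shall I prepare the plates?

Culture-acquired abnormalities are the familiar fear with iPSCs, but a normal karyotype and low passage make them a small concern.

The real decision is whether to enrich for one cell type at a stage when its future is still open. Cells that look irrelevant to a measurement may be telling the relevant ones how to develop. In that case, the cleaner the preparation, the less it may resemble what I was trying to purify.

In my dishes, the flat sheet is probably giving that guidance, though the signal is unknown. Dissected placodes lose CGRP and end up non-peptidergic, and I suspect that sorting would do likewise. My time course would barely leave baseline, and I might read that as slow or absent secretion. I can't just leave the cultures in place either, because they overgrow.

So I'll move both populations together, which preserves CGRP and its release by soup. I'll coat the wells with Matrigel, lift everything with Accutase on day 15, and check under the microscope until gentle pipetting gives single cells. They'll go into medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. At 200,000 cells/cm², each well needs 1.92 million cells, counting flat cells and placode cells alike.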